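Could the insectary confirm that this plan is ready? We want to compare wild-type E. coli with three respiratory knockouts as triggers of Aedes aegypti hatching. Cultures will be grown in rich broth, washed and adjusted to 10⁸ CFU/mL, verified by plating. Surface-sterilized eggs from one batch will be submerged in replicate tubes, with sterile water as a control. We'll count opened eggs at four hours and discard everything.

A large dose of well-fed cells in a knockout comparison always makes us check for a second source of whatever was deleted, since that can make a valuable function seem needless. In larval development screens, 10⁸ CFU/mL can erase a mutant's defect altogether, probably because the animals digest the inoculum and gain nutrients made in broth. Those screens should begin near 10³ CFU/mL.

That compensation requires an animal that eats before the outcome is decided. Yours are sealed in their shells until the very event you score, so nothing they swallow afterwards can change whether they hatched.

The plan is ready. Keep all four strains at 10⁸ CFU/mL, include the water control, and score at four hours. You don't need a low-inoculum series.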